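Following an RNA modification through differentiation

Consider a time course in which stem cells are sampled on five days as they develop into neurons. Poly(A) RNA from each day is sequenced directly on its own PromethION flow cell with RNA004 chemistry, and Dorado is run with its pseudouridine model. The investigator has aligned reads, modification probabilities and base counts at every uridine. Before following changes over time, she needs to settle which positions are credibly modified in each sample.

Score each site as Dorado's modified fraction minus the false-positive rate for the same centred 9-mer in identically processed, unmodified in vitro transcribed RNA. Keep non-variant sites reaching 20% with at least 20 reference-matching, classified reads. Do not require U-to-C miscalls: that RNA002 signature can almost vanish on RNA004, even at fully modified positions. Nor should C calls count as modified, since variants and mismapping also produce them. High confidence needs independent support, such as chemical mapping. Results vary between laboratories, so verify this behaviour with matched modified and unmodified oligonucleotides.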